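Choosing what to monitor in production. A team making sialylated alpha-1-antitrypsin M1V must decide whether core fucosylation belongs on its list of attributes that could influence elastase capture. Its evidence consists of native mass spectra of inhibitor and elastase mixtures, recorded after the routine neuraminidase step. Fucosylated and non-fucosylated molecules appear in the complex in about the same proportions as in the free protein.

These spectra cannot justify dropping fucosylation from the list. Core fucose favors elastase capture by sialylated M1V, apparently through the glycan's tips, and neuraminidase abolishes the effect without removing the fucose. Assay untreated and digested aliquots at the same substoichiometric elastase dose, at least three times independently. For each matched pair, divide the monofucosylated form's complex-to-free intensity ratio by the non-fucosylated form's. Base the decision on the untreated quotient, because that represents the product. Any digestion used to simplify spectra needs this check for each protein and variant.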